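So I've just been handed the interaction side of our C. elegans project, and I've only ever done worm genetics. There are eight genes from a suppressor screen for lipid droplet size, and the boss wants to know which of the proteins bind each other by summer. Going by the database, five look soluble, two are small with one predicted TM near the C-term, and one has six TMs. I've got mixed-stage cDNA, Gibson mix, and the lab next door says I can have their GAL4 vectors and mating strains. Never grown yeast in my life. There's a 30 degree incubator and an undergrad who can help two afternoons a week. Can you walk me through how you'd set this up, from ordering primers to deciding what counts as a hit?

I'd test seven proteins full length, in both orientations, by mating. Keep the TMs on the two small ones, since such tail anchors can work in GAL4 assays and may be needed for binding. That isn't guaranteed, so also clone both cut just before the TM, at one extra reverse primer each. The six-TM protein needs split-ubiquitin or co-IP, as do the small ones if they come up blank.

Assuming the vectors are pGBKT7 and pGADT7, design primers with 20 to 25 bases of vector overlap, in frame with the N-terminal GAL4 domain, plus a stop codon. Amplify from cDNA, assemble and sequence all 18 clones. Allow a month, while your undergrad pours plates and practises on the neighbours' positive control pair.

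Transform by lithium acetate/PEG, putting baits into Y2HGold on -Trp and preys into Y187 on -Leu, or their equivalents. Colonies take three days at 30 degrees. Mate each bait with empty prey first. If it grows without histidine, try 1 to 10 mM 3-AT or use that protein only as prey.

Mate the full grid, including empty vectors, overnight on YPDA. Select diploids on -Leu/-Trp, then spot onto -Leu/-Trp/-His and -Leu/-Trp/-His/-Ade, photographing on days three and five.

A hit beats both its empty vector controls in three independent matings. Growth without adenine or in both orientations strengthens it, but one orientation counts. For anchored hits, check for stickiness by substituting an unrelated tail-anchored protein from the same membrane. Blot for expression before reporting negatives, and confirm your best pairs by co-IP.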